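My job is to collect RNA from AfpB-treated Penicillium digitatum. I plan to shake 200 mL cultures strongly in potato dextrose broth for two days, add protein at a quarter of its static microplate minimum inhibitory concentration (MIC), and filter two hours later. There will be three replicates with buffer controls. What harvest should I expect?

I'm carrying a plate dose into flasks, and potency can shift when culture conditions change. For reasons unknown, AfpB can prevent flask growth at about MIC/60 and cut it by around 95% at MIC/130. But losing the harvest that way requires the protein to be present while the biomass is forming, as it is with dosing at inoculation.

My mycelium will already have grown for two days. At that stage, one to three hours at MIC/4 changes transcription without visibly changing the culture. I therefore expect about as much material as in the controls, carrying an acute response. I'll dose at MIC/4 as planned, filter after two hours and extract the RNA.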